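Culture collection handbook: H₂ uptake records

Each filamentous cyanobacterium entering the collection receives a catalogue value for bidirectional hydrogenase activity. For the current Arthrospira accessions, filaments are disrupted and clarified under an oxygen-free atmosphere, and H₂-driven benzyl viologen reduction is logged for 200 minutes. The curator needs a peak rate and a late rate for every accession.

Traces from clarified extracts can run low and flatten early even when air is excluded.

1. Desalt each extract into anoxic buffer, because this raises activity, probably by removing small inhibitors or residual oxygen.
2. Add fresh reduced glutathione to 2.5 mM, with protein at 0.5 mg/mL, because desalted extract otherwise fades. Both steps together may double the peak and preserve a late rate.
3. Run untreated and desalted-only portions alongside at first, because the benefit is not established across species.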